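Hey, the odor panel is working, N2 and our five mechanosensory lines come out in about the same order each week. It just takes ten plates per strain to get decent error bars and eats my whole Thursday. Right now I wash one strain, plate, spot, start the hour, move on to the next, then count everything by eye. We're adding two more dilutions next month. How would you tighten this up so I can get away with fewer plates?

I'd first cut the variation between plates. Use synchronized adults, equally dried plates and 100 to 150 worms each, with the same time from wash to release. Then try four plates per condition on three separate days, with N2 every time and day as your replicate. Subsample four plates from your old runs to check that the differences you care about survive.

Watch for clumping, which stalls washed mec-4 worms and could skew even a repeatable ranking. If your lines clump, give every strain 15 minutes to disperse before spotting odor, add azide 5 minutes later and score after more than 2 hours.

To save time, wash each strain once for all dilutions, stagger strains ten minutes apart and rotate their order weekly. Use azide at both spots and move plates to 4°C at the endpoint, so counting can wait until Friday. Better still, photograph them and count in Fiji, checking a dozen by eye.

Pilot the new dilutions on N2 first, since those giving near-zero or maximal responses rarely separate strains.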